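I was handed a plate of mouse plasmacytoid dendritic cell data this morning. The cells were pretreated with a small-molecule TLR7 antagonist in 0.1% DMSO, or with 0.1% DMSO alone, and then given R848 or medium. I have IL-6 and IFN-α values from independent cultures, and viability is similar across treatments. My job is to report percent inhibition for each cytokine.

My answer depends on the reference wells, so I should consider what went into them. With an oligonucleotide antagonist such as IRS661, the reference often contains a supposedly inactive phosphorothioate oligo. There is some evidence that the conventional 15-mer stimulates mouse pDCs, raising IL-6 and flattering the antagonist even when agonist-driven IFN-α looks normal. In that setting I would want a matched scramble, checked with and without agonist.

Here the antagonist is a small molecule, and the reference contains only the same concentration of its solvent. No control oligo is present to lift the denominator, and there is no backbone to match. The ordinary vehicle comparison is right.

For each culture and cytokine, I will subtract the unstimulated DMSO value from both R848 values. I will then divide the antagonist response by the DMSO response, subtract that ratio from one, and multiply by 100. Technical replicates get averaged first, so that the confidence interval reflects independent cultures. I will report the two cytokines separately, with viability alongside them, using the data I already have.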